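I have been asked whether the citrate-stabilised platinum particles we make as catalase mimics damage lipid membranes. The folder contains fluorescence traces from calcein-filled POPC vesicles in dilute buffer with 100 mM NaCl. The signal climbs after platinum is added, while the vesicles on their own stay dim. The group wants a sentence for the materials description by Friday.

Writing "platinum permeabilises membranes" would blame the particles alone for something that may also require salt. Citrate-stabilised gold can make phosphocholine vesicles leak in 100 mM NaCl, yet bind and bend them with negligible release in low salt. Salt alone leaves them sealed, so our quiet blank cannot exclude a joint effect. I don't know whether platinum behaves like gold, so I need to test it.

I will exchange one vesicle batch into buffered sucrose and dilute it into sucrose or NaCl media, with identical buffer and pH, both matched to the measured internal osmolarity. Each medium gets a time course with and without platinum, at one particle-to-lipid ratio. After Triton lysis, I will calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), using that medium's blank. A further pair without either osmolyte will check for protection by sucrose, with its blank tracking osmotic leakage.

If only saline supports release, my sentence will say "salt-dependent leakage". If both media do, added salt is unnecessary. Until then, I can speak only for our saline buffer.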